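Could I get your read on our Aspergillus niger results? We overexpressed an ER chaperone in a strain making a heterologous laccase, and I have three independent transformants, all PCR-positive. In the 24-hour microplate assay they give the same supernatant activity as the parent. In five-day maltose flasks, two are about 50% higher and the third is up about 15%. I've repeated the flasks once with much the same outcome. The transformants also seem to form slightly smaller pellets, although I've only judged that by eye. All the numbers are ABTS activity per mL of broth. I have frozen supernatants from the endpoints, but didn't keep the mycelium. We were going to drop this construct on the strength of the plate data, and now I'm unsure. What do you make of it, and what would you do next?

I'd keep the construct. Three independent transformants improving in two runs is good evidence of an effect, and a 24-hour plate assay could easily miss it. What remains open is why they improve.

- A real folding benefit is my best bet, since it may only appear once secretion load builds, particularly if maltose induces your laccase promoter.
- Smaller pellets could raise output through better oxygen transfer. Photograph and measure them, then compare strains grown in dispersed form with talc, starting around 5 to 10 g/L. An advantage that persists argues against morphology.
- More biomass would also raise activity per mL, which dry weights will settle.

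First, reassay the frozen supernatants together and run equal volumes on a gel or Western blot. More laccase protein supports greater production, while an unchanged band suggests more active enzyme per molecule.

Then run all three and the parent in triplicate flasks, ideally with an empty-vector control, matching spore inoculum and copper supply. Sample daily for activity and pH, take endpoint dry weights, and freeze some mycelium. Chaperone expression and copy number may explain the weaker transformant, though that spread is common.

If the gain holds, take the best two forward. I'd also extend the plate assay to four or five days in maltose, and revisit any constructs you dropped on the 24-hour result.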